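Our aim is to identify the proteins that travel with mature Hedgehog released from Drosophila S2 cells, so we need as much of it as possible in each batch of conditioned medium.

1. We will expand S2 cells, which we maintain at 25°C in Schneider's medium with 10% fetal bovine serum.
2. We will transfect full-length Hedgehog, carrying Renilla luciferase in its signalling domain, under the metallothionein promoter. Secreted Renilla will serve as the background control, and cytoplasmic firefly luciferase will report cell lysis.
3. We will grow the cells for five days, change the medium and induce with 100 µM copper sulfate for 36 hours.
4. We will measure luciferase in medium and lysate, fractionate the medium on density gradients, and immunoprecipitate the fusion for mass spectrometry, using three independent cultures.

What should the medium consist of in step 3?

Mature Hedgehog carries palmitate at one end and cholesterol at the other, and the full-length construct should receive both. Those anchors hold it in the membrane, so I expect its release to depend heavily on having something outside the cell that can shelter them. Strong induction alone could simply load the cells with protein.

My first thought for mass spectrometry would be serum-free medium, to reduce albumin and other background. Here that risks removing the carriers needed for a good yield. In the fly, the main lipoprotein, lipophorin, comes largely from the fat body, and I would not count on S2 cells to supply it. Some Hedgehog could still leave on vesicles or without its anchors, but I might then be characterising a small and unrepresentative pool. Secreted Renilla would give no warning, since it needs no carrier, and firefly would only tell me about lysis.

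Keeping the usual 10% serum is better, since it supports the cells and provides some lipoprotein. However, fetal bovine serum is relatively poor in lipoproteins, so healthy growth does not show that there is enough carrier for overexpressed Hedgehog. Could that modest lipid supply limit an even earlier step? Those lipoproteins are also the cells' main source of cholesterol, since flies cannot make their own. Full-length Hedgehog acquires its cholesterol in the very reaction that cleaves the precursor, so I cannot assume that everything expressed will mature. If sterol runs short, strong induction risks filling the endoplasmic reticulum with precursor that no outside carrier can collect. I would address that supply directly, keeping the serum for the carriers it does provide and relying on the gradient and immunoprecipitation to remove most albumin.

The medium should be Schneider's with 10% serum plus water-dispersible cholesterol at the supplier's 1× strength, which is 4 µL per mL of a 250× stock. I would use it for all cultures during the five days of growth and again at the medium change, when the 100 µM copper sulfate goes in. Because the gain will depend on our serum and expression level, I would compare cleavage and secretion with one small unsupplemented culture.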